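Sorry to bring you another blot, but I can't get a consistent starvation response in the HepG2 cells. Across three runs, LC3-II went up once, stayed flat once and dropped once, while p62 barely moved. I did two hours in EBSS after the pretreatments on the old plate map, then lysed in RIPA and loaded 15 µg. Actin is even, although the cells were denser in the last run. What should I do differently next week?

Add bafilomycin A1 pairs next week. Starvation speeds up both production and degradation of LC3-II, so its level alone can rise, stay flat or fall even when autophagy is working. Little change in p62 at two hours is also common.

1. Run fed and EBSS wells, each with DMSO or 100 nM bafilomycin for the full two hours. I don't know what the old map's pretreatments were, so omit them until this works, then add them back with matched vehicles.
2. Seed equal numbers and treat at 60 to 70% confluence, since crowding alters basal autophagy. Feed all wells about two hours beforehand.
3. Rinse twice with warm EBSS before starving, because leftover amino acids blunt the response.
4. Lyse on ice with protease and phosphatase inhibitors, and boil in sample buffer that day. Your 15 µg is fine on a 15% gel transferred to 0.2 µm PVDF.
5. Normalise LC3-II to actin and subtract each DMSO value from its bafilomycin partner. That difference should be larger in EBSS across three runs.

If it isn't, blot for phospho-S6K (Thr389). A persistent signal points to incomplete starvation, whereas loss of it means starvation worked and I'd try four hours. If bafilomycin doesn't raise LC3-II even in fed cells, replace it or use 50 µM chloroquine.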